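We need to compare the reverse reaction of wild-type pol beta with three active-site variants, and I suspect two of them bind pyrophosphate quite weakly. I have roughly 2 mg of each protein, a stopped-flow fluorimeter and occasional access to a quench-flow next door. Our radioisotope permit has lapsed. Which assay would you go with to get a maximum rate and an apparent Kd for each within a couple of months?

I'd follow single-turnover shortening of a 5' FAM-labeled primer on denaturing gels. Pol beta reverses slowly, typically over tens of seconds or longer, so you can quench by hand. Your 2 mg is about 50 nmol, enough for hundreds of time courses.

Use nicked DNA, the product of gap filling, with a 5' phosphate on the downstream strand. Preincubate 1 µM enzyme with 50 nM DNA and Mg2+ at 37 °C, then start with PPi. Quench eight aliquots between 10 seconds and 30 minutes into formamide with 50 mM EDTA, and resolve on 20% urea gels. Include a control without PPi, and double the enzyme once for each variant to confirm DNA saturation.

Try seven PPi concentrations from 0.05 to 5 mM, fit primer loss to exponentials, and fit the rates to a hyperbola. Low endpoints can reflect reincorporation of released dNTP, which inflates the fitted rates, so try less DNA if you see them.

The weak binders may not saturate before magnesium pyrophosphate precipitates. Hold free Mg2+ constant at 1 to 2 mM and check mock reactions for pellets. If the plot stays linear, report its slope as maximum rate over Kd, with lower limits for each.

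Borrow the quench-flow only for half-lives under about 10 seconds. Stopped-flow with 2-aminopurine offers higher throughput, but its signal would still need validating by gel.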